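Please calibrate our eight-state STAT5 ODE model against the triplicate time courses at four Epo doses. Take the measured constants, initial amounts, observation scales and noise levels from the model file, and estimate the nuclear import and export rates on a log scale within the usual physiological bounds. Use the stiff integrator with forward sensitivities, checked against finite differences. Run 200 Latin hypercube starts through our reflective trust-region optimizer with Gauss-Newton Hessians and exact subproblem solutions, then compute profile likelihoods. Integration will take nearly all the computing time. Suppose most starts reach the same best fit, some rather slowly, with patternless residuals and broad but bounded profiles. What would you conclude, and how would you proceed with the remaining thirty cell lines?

I am estimating only two parameters, so 200 starts cover the space densely. If most reach the same fit, a better basin hiding within the bounds seems very unlikely. The slow runs could suggest faulty gradients, but the finite-difference check argues against that, and exact subproblem solutions rule out sloppy steps. More probably they are crossing a shallow valley where the Gauss-Newton curvature is imperfect. A different Hessian approximation might save some integrations, but it would reach the same answer and need testing first.

The valley makes physical sense to me. STAT5 is phosphorylated, dimerizes, enters the nucleus and returns to the cytoplasm for reuse, so faster import can be partly offset by faster export. If much of it were instead degraded or held in a pool the model lacks, the fitted export rate could absorb that loss. I would then expect late or dose-dependent drift in the residuals, which two free rates could hardly hide across four doses. Patternless residuals make me fairly comfortable, though they cannot prove the mechanism.

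I could also be misled by a ridge on which only the ratio of the rates is determined, but that would give profiles running flat to the bounds. These close, so both rates are identifiable, with modest precision that more optimization cannot improve. The intervals remain conditional on the fixed amounts, scales and noise levels, and nothing here gives me reason to reopen those.

On those results, I would accept the calibration and report both rates with their profile intervals. I would run the remaining thirty cell lines through the same procedure unchanged, letting each line's own profiles show how finely its rates can be distinguished from the others.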